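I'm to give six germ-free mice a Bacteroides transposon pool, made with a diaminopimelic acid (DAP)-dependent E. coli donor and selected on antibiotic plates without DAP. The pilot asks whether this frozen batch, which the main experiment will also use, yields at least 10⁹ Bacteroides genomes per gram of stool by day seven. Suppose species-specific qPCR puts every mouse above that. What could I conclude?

A second living organism goes into making this inoculum, and my assay sees only the first. Helpers can outlast the step meant to remove them, then multiply unnoticed in an empty habitat. This sort of donor can turn up in germ-free mice, where its metabolic work could be credited to Bacteroides.

For that to mislead me, though, I'd have to assign one species something that either could have produced. Am I doing so? The pilot asks only how many Bacteroides genomes this batch yields, and E. coli adds nothing to that count. Even if it helps or hinders growth, its influence is already included, and the main experiment uses the same batch.

So the donor may well be there without changing my answer. I'll run the qPCR with its usual standard curve, normalise to stool mass, and, if all six clear the threshold, conclude that the batch meets the target.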